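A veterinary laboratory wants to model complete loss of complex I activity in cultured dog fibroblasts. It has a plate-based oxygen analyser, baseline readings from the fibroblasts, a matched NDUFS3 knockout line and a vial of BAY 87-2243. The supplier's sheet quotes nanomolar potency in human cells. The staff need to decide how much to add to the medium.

Most people would start from the quoted potency. Yet with simple binding, the active enzyme fraction is 1/(1 + dose/K), and the half-inhibitory concentration K can differ greatly between models. It cannot be assumed for dog cells.

Measured oxygen consumption is background plus mitochondrial flux. Titrated FCCP pushes that flux to capacity, while rotenone with antimycin leaves only background. Their difference, treated divided by vehicle, therefore measures surviving capacity. Choose the smallest dose making it nearly zero.

Nothing in this calculation establishes specificity. For that, require unchanged knockout growth over 72 hours with pyruvate and uridine, however large the dose.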